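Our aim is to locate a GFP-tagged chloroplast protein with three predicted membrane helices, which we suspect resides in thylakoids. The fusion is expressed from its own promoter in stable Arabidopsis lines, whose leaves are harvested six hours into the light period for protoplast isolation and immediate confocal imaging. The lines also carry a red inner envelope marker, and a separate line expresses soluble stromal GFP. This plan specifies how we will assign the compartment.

A thylakoid protein can appear misleadingly stromal when it is made and imported during a dark incubation after transfection, because import continues while thylakoid delivery can stall. Here the fusion has accumulated in intact leaves through ordinary days of growth, including six hours of light just before harvest. The protoplasts simply let us view protein that has already had the opportunity to reach its destination. We will therefore use standard colocalization, with no added light incubation or change to the plants' schedule.

1. We will isolate protoplasts from the fusion lines, the stromal GFP line and untransformed plants in the same session, and mount them directly in W5 solution.
2. We will use untransformed cells to measure autofluorescence and choose detector settings that avoid saturation. Where possible, we will separate the fluorescent proteins from chlorophyll by spectral unmixing.
3. We will record optical sections from around 16 intact cells per line, choosing them for healthy shape and adequate signal before examining their patterns.
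4. Within the chloroplast regions of each cell, we will calculate Pearson's coefficient for the fusion against chlorophyll and against the envelope marker. The second value is needed because a low chlorophyll coefficient fits either envelope or stroma.
5. We will confirm that stromal GFP can be resolved from chlorophyll, then summarize the mean and spread for each line.

A chlorophyll coefficient in the region of 0.7, well above that of the stromal control, will support a thylakoid assignment. A peripheral signal that closely tracks the red marker will support an envelope assignment. A pattern matching soluble GFP will be reported as stromal, after a routine immunoblot confirms that the tag is still attached.

These images can show where the fusion resides. Any statement that it is integrated into a membrane will depend on a biochemical test such as carbonate extraction.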